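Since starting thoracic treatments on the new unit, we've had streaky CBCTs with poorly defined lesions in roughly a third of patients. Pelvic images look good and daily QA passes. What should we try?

My best bet is breathing motion, since the pelvis barely moves and daily QA uses a stationary phantom. Compare affected patients with good ones for tumour excursion on 4DCT, scan time and arm position, then work through these causes.

1. Motion is likeliest if the diaphragm is blurred or doubled and lower lobe lesions look worst. Try breath-hold CBCT for patients treated in breath hold. For free breathers, use 4D CBCT or a full rotation of at least 60 seconds. Very fast scans, around six seconds, catch only a breath or two and can misrepresent the average position. With large excursions, they may show just the tumour at exhale, with the rest of its path reduced to faint smears.

2. Too few projections give fine, evenly spread streaks, especially in 4D phases or short arcs. Slow the gantry or increase the projection count.

3. Photon starvation or metal gives streaks running between the shoulders or from an implant. Raise the arms, increase mAs for large patients, and use iterative reconstruction or metal artefact reduction if available.

The quickest test is one free-breathing and one breath-hold scan on an affected patient. If the streaks clear, it is motion. If they persist, scan a stationary thorax phantom using the clinical thorax preset, which daily QA may never exercise. Streaks there call for recalibrating that mode, then a service visit.

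Meanwhile, have a clinician review uncertain matches before treatment, since bone alone can miss tumour baseline shifts.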